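What happens to things that don't fit our definitions? Microscopists often count an inhibitory synapse only if it shows the scaffold protein gephyrin. But real synapses lack detectable gephyrin more often on cell bodies than on dendrites, so the cell body's share reads low.

Prime editors, seeking a guide that nicks only edited DNA, often search just beside Cas9's favourite motif, NGG. Finding nothing, they settle for a messier design, although the weaker motif NAG might have served. Each search creates an apparent absence.

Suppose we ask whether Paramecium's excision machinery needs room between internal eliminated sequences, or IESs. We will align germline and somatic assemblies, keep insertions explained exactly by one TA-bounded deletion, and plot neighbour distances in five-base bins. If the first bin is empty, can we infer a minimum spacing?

Our single deletion is the gephyrin or the NGG, and what it excludes belongs in that very bin. Two IESs separated by one or a few retained bases align as one insertion. Cutting between the outer TAs removes retained bases too, so both are generally rejected. We would be crediting the cell with our aligner's limitation.

Before plotting, therefore, collect the rejects and the sites marked only by clustered read-alignment ends. Try two deletions at each, allowing spacers down to one base. Require both parts to be TA-bounded and at least about 26 bp, and their removal to restore the somatic sequence exactly. Then confirm the spacer and outer junctions in reads.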